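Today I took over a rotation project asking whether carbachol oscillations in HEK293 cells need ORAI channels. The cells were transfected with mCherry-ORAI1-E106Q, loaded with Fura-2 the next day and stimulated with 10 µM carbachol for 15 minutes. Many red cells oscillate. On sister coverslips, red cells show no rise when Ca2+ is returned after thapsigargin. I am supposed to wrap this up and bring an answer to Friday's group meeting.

It would be easy to say that entry is gone, spiking remains, and ORAI is therefore dispensable. But I have not shown that entry is gone. Stores can apparently be refilled by influx that Fura-2 misses, and a channel containing an E106Q subunit may still conduct. In HEK293 cells this mutant inhibits oscillations less than E106A does, although both flatten the add-back. It largely stops them in HSG salivary cells, so I cannot borrow an answer from another line.

What I lack is a carbachol recording with truly no entry. I will run vector cells, E106Q cells and ORAI triple knockouts on one day in 2 mM Ca2+, after checking that our dose makes most controls oscillate. If I cannot get knockouts, vector cells in 5 µM Gd3+ will serve. I will select transfectants within one range of red fluorescence.

Then comes the test I care about most, which is 5 µM Gd3+ on the E106Q cells. If it ends their spiking, leftover entry was probably responsible. Knockouts should manage a few spikes at most, with or without it.

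After each unblocked recording I will add thapsigargin, so that spiking and maximal entry come from the same cell.

For scoring, repeated spikes that return to baseline count as oscillation, five minutes at or above 25% of the initial peak counts as a plateau, and no more than one spike counts as no response. I will show each coverslip's fractions and the oscillators' frequency. The percentage oscillating could hide inhibition, since former plateau cells may join that group.

If a condition runs down, I will repeat it in 1 mM Gd3+, which also stops extrusion. Renewed oscillations would tell me that release and reuptake are intact.

On Friday I will present any residual influx as an inference, limited to our 15-minute window.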